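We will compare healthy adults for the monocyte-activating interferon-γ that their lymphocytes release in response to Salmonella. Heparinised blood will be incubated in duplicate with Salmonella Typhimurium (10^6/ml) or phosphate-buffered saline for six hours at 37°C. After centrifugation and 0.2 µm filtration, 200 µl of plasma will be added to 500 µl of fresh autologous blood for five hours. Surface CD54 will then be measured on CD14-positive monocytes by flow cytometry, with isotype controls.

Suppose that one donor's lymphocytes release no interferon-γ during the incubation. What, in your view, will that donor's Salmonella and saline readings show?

A 0.2 µm filter removes Salmonella cells, but it passes shed lipopolysaccharide and flagellin, along with the TNF and IL-1 that monocytes release during the first incubation. This matters because CD54 is not specific to interferon-γ, and these stimuli can raise it within five hours.

The amounts are ample. As a rough estimate, 10^6 bacteria per ml carry several nanograms of lipopolysaccharide per ml or more, and monocytes in whole blood respond to tens or hundreds of picograms per ml. Even if only part is shed, the 3.5-fold dilution into fresh blood should leave an active dose, accompanied by plenty of TNF. The saline tube receives none of this stimulus, so subtracting it does not help, and isotype controls only account for nonspecific antibody binding.

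The donor who releases no interferon-γ will therefore still show clearly higher CD54 with Salmonella plasma, while the saline reading stays near the usual baseline for incubated blood. The rise may well fall within the range of the other donors, so this person would be wrongly scored as an interferon-γ producer.

To compare donors, measure interferon-γ directly in the filtered plasma with a sensitive immunoassay. If biological activity matters, run the transfer with a neutralising anti-interferon-γ antibody and a matched control antibody, and count only the blockable part of the response, checking that CD54 is not saturated. Polymyxin B alone would be insufficient because it leaves the transferred cytokines active.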